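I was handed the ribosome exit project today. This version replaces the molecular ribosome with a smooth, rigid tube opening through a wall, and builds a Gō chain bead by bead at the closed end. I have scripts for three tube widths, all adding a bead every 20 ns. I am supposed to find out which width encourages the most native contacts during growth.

My worry is that each bead must diffuse away to make room. If I feed them in too quickly, they may bunch up and add contacts that I would wrongly credit to width, even if folding waits until release. That mechanism is only tentatively supported, and the safe rate probably varies between tubes.

For each width, I'll compare 20 with 200 ns, using 40 independent runs each and plotting mean contact fraction with errors against length. I'll keep lengthening the interval until tenfold slower growth changes nothing. Only then will I rank the tubes.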